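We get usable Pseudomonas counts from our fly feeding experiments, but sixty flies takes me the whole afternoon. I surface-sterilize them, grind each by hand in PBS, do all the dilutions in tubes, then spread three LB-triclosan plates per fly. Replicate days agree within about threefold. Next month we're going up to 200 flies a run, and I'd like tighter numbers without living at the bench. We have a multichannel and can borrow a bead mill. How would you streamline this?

I'd move everything into 96-well format: bead-mill the flies, dilute with the multichannel, and spot instead of spreading. That replaces 600 plates with a few dozen, and uniform grinding should remove some scatter.

- Surface-sterilize in batches by treatment, using a mesh basket or cell strainer and fixed timing. Plate some final rinse to check that it worked.

- Put one fly per well in 200 µL cold LB with one 3 mm bead, using racked tubes or a mill-rated deep-well plate with tight caps. Start at 25 to 30 Hz for two 1 minute runs, flipping the rack between them. Spin briefly before opening to clear the caps, then resuspend.

- Dilute 20 µL into 180 µL LB through about 10^-5, changing tips at each step. Drop dilutions you never count once you know the range.

- Spot 5 to 10 µL in duplicate on well-dried square or rectangular LB-triclosan plates. A 10 µL undiluted spot detects 20 CFU per fly, so spread 100 µL for groups you expect to be lower.

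- Incubate overnight at 30 °C to keep colonies small, photograph the plates, and count spots with about 5 to 30 colonies.

I'd use LB because half an hour in PBS can make P. aeruginosa undercount on LB-triclosan. Alternatively, keep PBS and spot on Vogel-Bonner minimal agar without triclosan, checking that uninfected flies give no colonies.

Work in batches of 48 with treatments mixed across them, kept cold to limit growth, so that nothing sits for more than about an hour, and leave a few fly-free wells to catch cross-contamination. If the mill only takes tubes, use screw caps and transfer to a plate afterward. If spots are too crowded, tilt the plate and let 10 µL drops run into tracks.

Before scaling up, compare about 20 flies by each method, and mill a known bacterial suspension to check that it survives. The diluent may matter differently in fly homogenate, so spike some made in each liquid, hold it for your real batch time, and check that selective counts match the dose added.

Threefold between days is already respectable for fly feeding, and much of it is probably how much they eat. To tighten it, standardize age, sex, starvation time, food dose and time of day. Run every treatment on each day and analyze log counts with day as a block.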